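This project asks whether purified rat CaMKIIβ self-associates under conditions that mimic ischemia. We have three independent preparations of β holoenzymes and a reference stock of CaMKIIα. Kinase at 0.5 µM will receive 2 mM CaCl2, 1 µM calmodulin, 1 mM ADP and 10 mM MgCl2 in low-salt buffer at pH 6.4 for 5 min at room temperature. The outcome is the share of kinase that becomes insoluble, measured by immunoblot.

The primary analysis will use pellets collected at 100,000 × g for 30 min at 4 °C. The customary 16,000 × g spin recovers α clusters but leaves most β clusters suspended, probably because they are smaller or less dense. Relying on it would risk a false negative.

Each stock will first be cleared at 100,000 × g for 45 min at 4 °C. Every induced reaction will be paired with an equal volume of control at pH 7.4, containing EGTA and lacking calcium, calmodulin and ADP. From the pellet (P) and supernatant (S), we will calculate P/(P + S), then report both fractions and their ratio for each preparation. If controls mostly pellet, we will recheck the stock and shorten the run.

Duplicate reactions will be spun at 16,000 × g, with α as the positive control. An induced increase in β confined to the higher force will count as clustering, even if it is weaker than that of α. Any statement about cluster size will be labeled an inference from pelleting.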